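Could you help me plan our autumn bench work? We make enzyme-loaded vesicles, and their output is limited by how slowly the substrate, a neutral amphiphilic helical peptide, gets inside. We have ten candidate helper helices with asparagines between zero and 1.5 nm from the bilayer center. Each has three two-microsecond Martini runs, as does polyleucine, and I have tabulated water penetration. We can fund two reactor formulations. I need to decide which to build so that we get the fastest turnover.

Your turnover depends on the entry barrier, and the water table could point you to the wrong formulations. Asparagines partway down attract the most water, but those near the center generally help more, because they deplete the core of lipid tails even while it stays dry.

First, exclude any helix that stops spanning the membrane. For the others, find the mean tail bead count in a disk around the helix with a radius of 2.0 nm, extending 0.5 nm to either side of the midplane. Order them by how far they fall below polyleucine. Separate close candidates by water in a cylinder of radius 2.5 nm, extending 2.0 nm to either side. If your three runs cannot resolve them, take the deeper asparagines.

Next, test that order, since its record across labs is mixed. For the leaders and the wettest helix, calculate the substrate's transmembrane free energy minus its adsorbed free energy. With a single substrate, this tracks the barrier.

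Finally, build the two formulations with the lowest values and measure turnover against vesicles without a helper.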